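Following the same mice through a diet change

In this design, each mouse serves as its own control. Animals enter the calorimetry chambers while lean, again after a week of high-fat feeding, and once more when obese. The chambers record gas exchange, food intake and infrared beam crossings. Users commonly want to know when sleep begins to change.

1. Schedule EEG/EMG at every visit, including baseline. Sleep scored from gaps between crossings can miss the increase that accompanies obesity, flattening the time course. Using the same mouse does not cancel an error that changes as it fattens.
2. Do not substitute a threshold sweep. Gaps of 20, 30, 40 and 50 seconds all fall short of matching EEG.
3. Describe crossings as locomotor activity, summarized per mouse by phase and two-hour bin. They cannot date a sleep change, since sleep can rise within a week while animals remain active.
4. Verify normal weight gain, because tethering in poorly bedded cages without nests can prevent it. Consider telemetry.
5. Model each outcome on current weight and percentage weight change, allowing for repeated measurements. Wake time may depend on both even when activity reflects only weight.
6. Check any proxy against concurrent EEG at each visit and phase, as the evidence comes from separate groups of male C57BL/6J mice. Mean proxy-minus-EEG sleep must shift between visits by much less than the change you hope to detect.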